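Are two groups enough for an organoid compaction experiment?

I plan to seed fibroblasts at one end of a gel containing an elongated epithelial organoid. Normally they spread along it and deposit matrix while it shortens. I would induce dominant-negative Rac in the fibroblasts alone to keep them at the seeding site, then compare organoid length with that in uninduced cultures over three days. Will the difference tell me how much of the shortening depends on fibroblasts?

Add a third group with no fibroblasts, and confirm by imaging that the whole gel is free of them, including any carried in with the organoid.

Your immobilized cells can still release matrix and signals, now all from one end. In fly embryos, trapping collagen-supplying hemocytes with dominant-negative Rac can hinder nerve cord shortening more than removing them does. Whether organoids behave alike isn't established, but your design risks the same overestimate. It could also give an underestimate if fibroblast products diffuse far enough to act anyway.

Image about ten cultures of the same age per group. Score fibroblast position, shortening and tissue damage, looking closely at the seeded end. If immobilized and fibroblast-free cultures match, either works for this readout. If fibroblast-free cultures shorten less, check for escaping cells, action at a distance or side effects of omitting the cells. If immobilized cultures shorten less, take your estimate from the fibroblast-free group, and describe it as the effect of losing all fibroblast functions.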